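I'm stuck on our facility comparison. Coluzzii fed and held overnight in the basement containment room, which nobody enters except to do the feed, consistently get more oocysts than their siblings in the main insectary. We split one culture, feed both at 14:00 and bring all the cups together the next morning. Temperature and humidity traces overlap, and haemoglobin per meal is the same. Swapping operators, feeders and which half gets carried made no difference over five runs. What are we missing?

My bet is light. A room nobody enters probably has its lights off or on a motion sensor, so the basement mosquitoes go dark just after feeding while their siblings stay lit until evening. Darkness around the feed can raise both prevalence and oocyst numbers in coluzzii, even with the same feeding hour and meal size. The mechanism is unknown, as is whether darkness after the meal is enough on its own, so test it in your rooms.

Next comes disturbance from doors, vibration and people in the main insectary. Less likely is something in its air, such as cleaning products. Put a lux logger beside the cups in each room for 24 hours, which will also catch lights coming on at night.

Then split one feed into four groups, with a ventilated opaque box and a matching clear box in each room. Light the basement with a cool LED on the insectary's schedule and intensity, and check temperature and humidity inside the boxes. Use two cups per group, dissect about 25 per cup blind, and repeat on three cultures.

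If counts follow darkness, hold all cups dark for three hours before the feed, under foil during it and boxed for about 18 hours afterwards, and write that into both protocols. If the basement still wins in both boxes, try a quiet, padded shelf upstairs, then a separate incubator away from cleaning products. Until it's settled, keep test cups and their controls in the same room under the same lighting, since darker controls could show false blocking.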